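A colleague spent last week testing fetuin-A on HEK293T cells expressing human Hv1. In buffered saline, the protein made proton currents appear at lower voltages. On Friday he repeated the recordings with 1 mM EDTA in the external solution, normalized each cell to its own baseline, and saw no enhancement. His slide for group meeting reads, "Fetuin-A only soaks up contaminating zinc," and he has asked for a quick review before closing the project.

The slide claims more than the recordings support. EDTA is an active treatment here, and typically moves the Hv1 activation midpoint around 40 mV negative in this cell line. Normalizing to the EDTA baseline hid that change. A protein that binds and favors the activated voltage sensor could have failed on Friday just as a zinc scavenger would.

He should plot absolute midpoints for saline, fetuin-A, EDTA and the combination, all at one pH. If EDTA already takes the channel about as far as fetuin-A does, the missing response settles nothing.

Further functional tests belong in saline without chelator. He should first compare wild type with H140A, which holds zinc much less tightly. Similar responses would weigh against his explanation. Next he should ask whether S3–S4 loop swaps or substitutions alter sensitivity, remembering that H193 changes also affect zinc binding. Last, he should test association by single-molecule colocalization, alongside an unrelated protein of comparable size. Zinc removal may still play a part, since the chelator's action is not fully understood, but the project should stay open.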